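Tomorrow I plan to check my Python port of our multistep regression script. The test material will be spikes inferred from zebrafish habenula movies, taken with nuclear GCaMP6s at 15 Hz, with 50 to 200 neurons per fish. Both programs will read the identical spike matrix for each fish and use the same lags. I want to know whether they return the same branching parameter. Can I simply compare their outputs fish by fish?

That spread of counts would matter if I were comparing animals' distances from criticality, because habenular estimates sink as neurons are left out. Here, though, each comparison uses one matrix twice. Whatever causes the dependence on count, both programs receive exactly the same cells and frames, so it cannot make them disagree. I am only asking whether the code matches, and I need no subset curves or equal counts for that. I will run both on every neuron, subtract the paired estimates, and accept the port if they agree within numerical tolerance.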